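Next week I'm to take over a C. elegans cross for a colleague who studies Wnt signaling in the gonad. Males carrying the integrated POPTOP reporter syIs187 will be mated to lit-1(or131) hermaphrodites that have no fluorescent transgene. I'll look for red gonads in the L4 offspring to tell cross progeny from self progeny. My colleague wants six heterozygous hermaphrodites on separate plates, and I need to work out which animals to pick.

Seeing POPTOP, lit-1 and the L4 gonad together makes me pause. That is where the reporter can mislead, since warmed mutants of this activator can be two or three times as bright as wild type. Anyone inferring gene function there needs POP-1 localization and cell fate as well. They should also check the direction against identically shifted controls, because labs' results differ.

But all I'm asking of the red signal is whether an animal had a transgenic father. The mothers have no reporter, so their self progeny can't have it either. A faint red worm and a brilliant one give me the same answer, and ordinary marker picking will work.

First, I'll look at L4 animals from both parental stocks under the fluorescence scope. That will show me where the signal lies and keep me from confusing it with gut autofluorescence.

Second, I'll put about three L4 mutant hermaphrodites with about ten young reporter males on a small spot of bacteria. I'll set up a few such plates in case one mating fails, and keep them at 15°C because the mothers are temperature-sensitive.

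Third, after a couple of days I'll move each mother to her own fresh plate, leaving the fathers behind. Plenty of males among her offspring will tell me that she mated.

Fourth, when those offspring reach L4, I'll choose hermaphrodites with unmistakable red fluorescence. Picking at that stage gets them before they can mate with their brothers. I'll pass over doubtful animals, since skipping a real carrier costs nothing when I need only six.

Finally, I'll place each on its own labeled plate at 15°C and let it self-fertilize, noting the parents and the date for my colleague.

Nothing in this job calls for intensity ratios, a temperature shift or seam cell counts. I'll score red as present or absent and hand over six red hermaphrodites.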